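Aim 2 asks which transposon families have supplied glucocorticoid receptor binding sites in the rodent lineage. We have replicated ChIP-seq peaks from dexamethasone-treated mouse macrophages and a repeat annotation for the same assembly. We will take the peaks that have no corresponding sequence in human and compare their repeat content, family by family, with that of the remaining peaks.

The enrichment test depends on defining that first group correctly. Even permissive liftOver misses many regions that an independent alignment recovers, so its failures would mix shared sequence into our candidates, perhaps doubling the group. We will therefore run liftOver at minMatch 0.1 and also query every peak against Ensembl's mammalian EPO alignment on matching assemblies, accepting one or more bases aligned to human bases. Only peaks that fail both will count as non-alignable. Because evidence for the size of this effect is limited, we will count how many peaks each source alone places.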